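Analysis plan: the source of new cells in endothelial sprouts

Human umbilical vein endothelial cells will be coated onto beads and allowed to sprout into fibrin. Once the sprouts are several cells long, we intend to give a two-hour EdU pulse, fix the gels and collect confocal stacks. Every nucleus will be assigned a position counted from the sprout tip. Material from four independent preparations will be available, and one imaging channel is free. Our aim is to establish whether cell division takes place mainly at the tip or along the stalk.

We will score a mitotic marker alongside EdU before naming a division zone. EdU records DNA synthesis, and a cell must still pass through G2 before it divides. In some cancer strands invading collagen, cells move tipward during that interval, so synthesis and division peak at different positions. Findings vary between laboratories and the effect is not established in endothelial sprouts, which is why we will test our own material.

1. We will pulse with 10 µM EdU for 2 hours at 37 °C and fix immediately in 3.7% formaldehyde, so that labeled cells have no extra time to move.
2. We will permeabilize with 1% Triton X-100, detect EdU and then stain for phospho-histone H3 in the free channel, with a nuclear counterstain.
3. We will score up to eight cells per sprout, calling the tip cell rank 1 and pooling ranks 5–8. Mitoses are rare, so we will keep adding sprouts until no rank's estimate rests on just a few events.
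4. At each rank, we will calculate S as EdU-positive cells / cells scored and M as phospho-histone H3-positive cells / cells scored. Using fractions keeps the pooled group from looking more active merely because it holds more cells.
5. We will plot S, M and M/S against rank separately for each preparation. This comparison decides the analysis, since M/S should stay roughly level if EdU follows the distribution of mitoses.
6. Any claim of movement will require live tracking, because fixed-cell ratios could also reflect local differences in phase duration. For that claim, we would image every 20 minutes for up to 20 hours, align about a hundred tracks backward from division and average signed velocity relative to the tip.

If the profiles match across preparations, we will accept EdU as a reasonable proxy. If M/S rises tipward, we will locate division with phospho-histone H3 and present EdU as the map of DNA synthesis.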